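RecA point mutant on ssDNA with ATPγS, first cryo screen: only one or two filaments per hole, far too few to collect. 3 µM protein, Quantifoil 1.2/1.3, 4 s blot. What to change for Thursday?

My best bet is that filaments are sticking to the carbon or being blotted away. Raise RecA to about 10 µM and apply sample twice, waiting 30 seconds each time and blotting between. Keep one RecA per three nucleotides, since excess DNA gives patchy coating, and keep your final 4 s blot.

The mutant may also assemble poorly, so negative stain it beside wild type before Thursday, after 15 to 30 minutes at 37 °C with 1 to 2 mM fresh ATPγS and 10 mM magnesium. If only the mutant is sparse, try a longer incubation and long poly(dT), which lacks secondary structure. If you see bundles, lower the magnesium.

As a fallback, freeze two grids with 2 nm continuous carbon or graphene oxide at 1 to 3 µM, since the support retains filaments.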